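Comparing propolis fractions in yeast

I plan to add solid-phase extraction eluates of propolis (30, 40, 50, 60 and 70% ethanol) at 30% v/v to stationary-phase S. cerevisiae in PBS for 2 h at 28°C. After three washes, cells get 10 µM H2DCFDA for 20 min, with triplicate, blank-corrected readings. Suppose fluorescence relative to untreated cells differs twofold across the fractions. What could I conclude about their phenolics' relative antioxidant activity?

Consider what your cells meet when the eluates go in. At 30% v/v, the five fractions give final ethanol concentrations of 9, 12, 15, 18 and 21%, while the untreated cells get none. Each step in phenolic composition is therefore also a step in solvent exposure.

Stationary-phase yeast are fairly ethanol tolerant, and at 9% most should cope, although they may respire some of it and change their oxidant production. At 18 to 21%, their membranes become leaky within minutes, ion gradients run down and mitochondria are stressed. Over two hours, some may die. Your three washes remove the ethanol but do not undo that damage, so the cells reaching the dye are in different physiological states.

H2DCFDA must then enter, be cleaved by esterases, be oxidised and stay inside. Injured cells may admit more probe and oxidise it faster, looking brighter, or lose esterase activity and leak the product, looking protected. Across this ethanol range, those effects could readily account for a twofold difference in either direction. Blank correction removes background fluorescence but none of this biology. The fractions will also contain different amounts of material, so even a true phenolic effect at equal volume would mix dose with potency.

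You could conclude that the eluates as added give different DCF signals, but you could not rank their phenolics' antioxidant activity. Dry the fractions, redissolve them in one solvent, and dose at matched mass or phenolic content with the same final vehicle concentration, ideally 1% or less. Include that vehicle alone, check survival with propidium iodide or plating, and add a peroxide challenge if protection is what interests you. Running 9 to 21% ethanol alone would show how much of the original pattern the solvent produces, though subtracting it would not fully rescue the ranking, because ethanol also changes phenolic uptake.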